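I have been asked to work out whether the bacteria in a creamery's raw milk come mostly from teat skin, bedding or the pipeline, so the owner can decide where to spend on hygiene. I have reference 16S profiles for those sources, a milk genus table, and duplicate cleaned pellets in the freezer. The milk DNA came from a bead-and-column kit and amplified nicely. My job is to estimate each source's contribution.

My estimates will inherit any extraction bias. Beads alone can shortchange Staphylococcus, Streptococcus and diversity while amplifying perfectly well, so I could underrate teat skin. I will give the duplicates lysozyme plus mutanolysin (37 °C), then proteinase K (55 °C), for 30 minutes each before beads and column. Harder need not mean truer, so I will pick gentle or hard beating by which better reproduces a known whole-cell mixture of both genera, Corynebacterium and Gram-negatives. Since labs disagree about this effect, I will compare digested and undigested replicates before fitting anything.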